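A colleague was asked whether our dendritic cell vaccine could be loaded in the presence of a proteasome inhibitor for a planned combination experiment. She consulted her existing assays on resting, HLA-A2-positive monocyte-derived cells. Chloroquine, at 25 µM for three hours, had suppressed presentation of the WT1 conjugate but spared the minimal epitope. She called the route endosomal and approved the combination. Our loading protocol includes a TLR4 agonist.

Approval is premature. Chloroquine used this way may remove surface HLA-A2 while leaving the epitope control intact. She should stain matched cultures and calculate each donor's background-corrected drug/vehicle ratio. Any real decline leaves processing and HLA-A2 availability confounded.

Resting cells also cannot settle this decision, since simultaneous TLR4 stimulation can create proteasome dependence. She should test 0.25 µM epoxomicin and 10 µM MG132 with and without our agonist, verify HLA-A2 and viability, and decide from the stimulated arm. Both cautions have narrow support, which makes testing our own conjugate necessary.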